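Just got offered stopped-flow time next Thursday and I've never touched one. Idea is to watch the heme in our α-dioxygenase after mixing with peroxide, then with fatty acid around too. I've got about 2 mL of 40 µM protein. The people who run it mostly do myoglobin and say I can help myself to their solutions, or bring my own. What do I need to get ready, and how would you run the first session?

Bring your own buffer, one in which you've confirmed activity (start with 0.1 M Tris-HCl, pH 7.5), and match it in both syringes, including detergent and any imidazole, which can bind heme. Myoglobin solutions often contain phosphate, which can inhibit α-dioxygenases, as can PIPES, HEPES and MOPS. Any dithionite, azide or cyanide needs flushing out. Bring fatty acid and fresh peroxide too (ε240 = 43.6 M⁻¹ cm⁻¹ for H₂O₂).

Dilute half your protein to 8 µM and spin it. That gives 5 mL, roughly 30 shots, but ask about priming volume.

Practise on their myoglobin, flush with your buffer, then record diode-array spectra from milliseconds to a minute at 20 °C. Shoot enzyme against buffer, then against 10, 50 and 250 µM peroxide (final), in triplicate. Finish with 50 µM fatty acid, with and without peroxide, keeping it out of the enzyme syringe to prevent premature turnover. If changes are too fast, cool to 5 °C, using buffer titrated at that temperature.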